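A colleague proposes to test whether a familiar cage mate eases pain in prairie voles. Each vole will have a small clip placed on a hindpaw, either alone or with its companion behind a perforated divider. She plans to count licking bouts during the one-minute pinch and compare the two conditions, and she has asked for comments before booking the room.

Counting licks is the natural first choice, but a vole could lick less while reacting more. Mice do so when their superior lateral parabrachial Tacr1 neurons are activated: bouts decline, shaking grows and licking persists after release. Whether voles or social treatments show this is unsettled, so she should look for it.

Above all, she should time shaking and observe beyond removal. Using equally clip-experienced animals, she should film a baseline, the 60-second pinch (never past 70), and a fixed follow-up outlasting control recovery, with five minutes as a first guess. A scorer who cannot see the companion's compartment should record shaking and licking durations, bouts, escapes and freezing in each segment.

Is this certain to work? No. It can expose a misleading count, but it is borrowed from mice and cannot separate greater pain from greater determination to escape. Conflicting measures would call for a second stimulus and an arousal test.

I recommend proceeding with these additions, and claiming relief only if licking and shaking both diminish, mobility is preserved and no other response grows.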